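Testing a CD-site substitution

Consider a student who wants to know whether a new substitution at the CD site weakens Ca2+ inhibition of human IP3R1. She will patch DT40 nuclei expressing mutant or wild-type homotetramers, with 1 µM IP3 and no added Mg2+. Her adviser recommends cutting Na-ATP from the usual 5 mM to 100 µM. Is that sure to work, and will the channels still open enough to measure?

Yes, lowering Na-ATP uncovers hidden inhibition defects at this site in this preparation, and it sacrifices little peak activity. At 5 mM, a defective CD-site mutant can close down just as wild type does. Stronger stimulation is no substitute, for the double mutant remains disguised at 10 µM IP3. However, 100 µM has not been shown to be the best concentration, and a new substitution might have a defect that it misses.

The student should record both genotypes at 100 µM Na-ATP and repeat the series at 5 mM. Since ATP binds Ca2+, each buffer needs its free Ca2+ calculated and measured. The wild-type peak moves from submicromolar Ca2+ to around 1–10 µM at the lower ATP level, so each series should bracket its own peak and extend well above 10 µM.

She then compares genotypes at equal ATP. Extra mutant activity on the descending limb, with a similar ascent and maximum, indicates weaker inhibition. She should present both comparisons and, if neither separates the genotypes, write that these conditions revealed no defect.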